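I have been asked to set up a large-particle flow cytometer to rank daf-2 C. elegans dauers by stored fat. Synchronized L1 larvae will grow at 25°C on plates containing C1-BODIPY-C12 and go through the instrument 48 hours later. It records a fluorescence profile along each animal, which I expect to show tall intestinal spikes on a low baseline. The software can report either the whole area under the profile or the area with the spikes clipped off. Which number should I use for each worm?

A ranking made from clipped profiles would shortchange the worms with the most prominent fat stores. Clipping is tempting because bright intestinal spots suggest gut granules, the lysosome-related organelles. But microscopy of day 0 daf-2 dauers raised this way shows that the bright structures are predominantly lipid droplets, and a different detector does not change what holds the dye.

So I will subtract the background of undyed dauers and integrate the whole profile, spikes included. The dye has to be there from L1, since dauers do not eat, and every batch has to be collected at the same hour, since droplet size falls after peaking at about 32 hours.

The cytometer cannot resolve individual organelles. To settle any doubt about its spikes, I will run daf-2; glo-4 dauers, which lack gut granules, at the same age, dye dose and gain, and look at some of each strain under the microscope. If the pattern survives in the mutant, granules contribute little. The number I will record is the unclipped area.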